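A nitric oxide inhibitor hardly revives T cells whose division has been stalled in culture by certain vaccine adjuvants. Yet, I read, nitric oxide does matter. Prostaglandin E2 maintains the arrest, and blocking both restores division. I take from this that a readout can stay flat after a real contributor has gone.

Now for my own job.

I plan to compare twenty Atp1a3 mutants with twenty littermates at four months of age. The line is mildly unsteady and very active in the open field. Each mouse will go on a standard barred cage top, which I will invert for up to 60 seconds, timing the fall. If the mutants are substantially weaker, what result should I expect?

I too would be measuring an end result that a second mechanism could hold steady. Grip is my nitric oxide, and the other ways of clinging to bars are my prostaglandin. So I may well see equal times and wrongly write "strength normal".

Impaired mice can match controls here, probably by staying put with hind paws hooked and tails wrapped. Even a line that races around on the floor can do so. However good my statistical power, a null would leave room for a large deficit.

I'll film the hangs and score those three behaviours. I'll also run three 60-second trials on a 3 mm rod over padding, counting arrival at a post as success. I'll analyse each trial separately, looking for controls that lift their hindquarters and travel while mutants dangle and drop.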